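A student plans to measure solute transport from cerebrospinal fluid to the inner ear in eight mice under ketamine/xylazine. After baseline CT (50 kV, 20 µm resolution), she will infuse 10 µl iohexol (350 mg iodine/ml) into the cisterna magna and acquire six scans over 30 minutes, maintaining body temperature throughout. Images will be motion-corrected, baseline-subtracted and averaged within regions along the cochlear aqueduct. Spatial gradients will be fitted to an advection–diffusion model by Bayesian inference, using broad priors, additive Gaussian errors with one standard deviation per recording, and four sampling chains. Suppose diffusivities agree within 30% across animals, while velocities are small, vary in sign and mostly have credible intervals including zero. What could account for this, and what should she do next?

Baseline subtraction assumes that the scans differ only by a signal proportional to iodine. Iodine also removes photons, so noise could rise with concentration, contrary to the constant-error model. However, noise in a CT voxel depends on attenuation along whole rays through the head, and a narrow duct of diluted contrast adds little to that of the surrounding bone and tissue. Noise would probably need to vary severalfold to alter the interpretation. Modest variation would mainly affect interval widths and would be unlikely to erase a consistent velocity in eight animals.

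Bone may not cancel perfectly either. At 50 kV, cisternal iodine hardens the beam, and small registration errors leave residuals at the canal wall. Shared anatomy could make these biases reproducible, so agreement within 30% does not establish absolute accuracy. To conceal strong flow, though, they would have to offset its effect across positions and times in nearly every mouse, which is unlikely.

Sensitivity is the more relevant limit. Advection competes with diffusion at a velocity near D/L, roughly 1 µm/s for a small solute in a duct a few hundred micrometres long. Much slower flow would barely change the profiles, giving estimates of either sign with intervals spanning zero.

The likeliest explanation is that iohexol moves through the aqueduct mainly by diffusion, with any net flow below the detection limit. She should next compare the diffusivities with iohexol's free value, check chain convergence and residuals against signal and position, and fit simulated data with known velocities to establish that limit. If a diffusion-only model predicts the data equally well and flows near D/L are recoverable, she can report diffusion-dominated transport with an upper bound on velocity, under this anaesthetic and infusion protocol.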